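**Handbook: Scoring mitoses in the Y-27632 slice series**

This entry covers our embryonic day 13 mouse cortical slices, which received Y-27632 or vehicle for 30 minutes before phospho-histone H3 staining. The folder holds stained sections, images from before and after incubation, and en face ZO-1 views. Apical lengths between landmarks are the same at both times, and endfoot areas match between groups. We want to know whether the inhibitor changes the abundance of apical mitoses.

Most people would first compare mitoses per 100 μm of apical surface, and here that is right.

1. **Review the geometry.** Density misleads when treatment changes the surface itself. Brief nocodazole exposure, for instance, can thin the wall and lengthen the surface about 1.2–1.3-fold, lowering density by around 20%. Treated density must then be multiplied by the measured expansion. Labs report mixed results on this, so check each new series. Our lengths and endfoot areas are unchanged, so no correction is needed.
2. **Trace along the apical curve.** Y-27632 can prevent curling, and a straight line would underestimate length more in curled controls.
3. **Count positive apical cells with the labels hidden.** Blinding keeps expectations from deciding borderline cells.
4. **Calculate 100 × count / traced length in μm for each slice.** This allows for the different amounts of surface sampled.
5. **Compare the groups directly, with confidence intervals.** Spreading cannot explain a difference here. If you find one, use live tracking to separate altered nuclear arrival from altered time in mitosis.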